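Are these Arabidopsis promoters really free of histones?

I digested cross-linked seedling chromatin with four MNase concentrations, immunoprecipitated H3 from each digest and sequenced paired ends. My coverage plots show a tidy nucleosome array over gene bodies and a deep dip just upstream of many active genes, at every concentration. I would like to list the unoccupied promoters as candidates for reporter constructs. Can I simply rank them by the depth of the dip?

Best answer: Not yet, because a dip can hide a fragile nucleosome. Even your gentlest digest cuts these particles internally, so a nucleosome-sized filter discards their DNA. Plotting all lengths fails too, since short pieces may be only a few percent of that library.

1. Turn off any minimum-length filter that drops short inserts. Split each digest into fragments under 140 bp and fragments of 140–200 bp, checking that the boundary lies just below the mononucleosome peak.
2. Convert each class to counts per million using its own total in that digest.
3. Call peaks from the gentlest digest's short fragments. This is the track that reveals the hidden particles.
4. Keep peaks with at least five fragments that either overlap no ordinary nucleosome (called from pooled 140–200 bp fragments) or have at least fourfold more normalized short than long signal in that digest.
5. Confirm that they fade as MNase increases.

Promoters with such peaks should come off your list. The evidence is mostly from flies and yeast, so check in your seedlings that the short-fragment peak sits inside the dip.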